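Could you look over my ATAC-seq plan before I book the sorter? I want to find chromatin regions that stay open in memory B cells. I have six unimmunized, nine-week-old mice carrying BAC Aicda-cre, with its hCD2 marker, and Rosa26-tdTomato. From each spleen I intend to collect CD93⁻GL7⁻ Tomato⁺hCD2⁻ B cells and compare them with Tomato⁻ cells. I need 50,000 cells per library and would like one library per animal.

I would change the sort, because you may be comparing two largely naive samples. Developing B cells can express enough Aicda to switch on a sensitive reporter without staining for hCD2. They stay red after losing CD93, and in young unimmunized mice they can supply most of your proposed population.

1. Begin with a pilot. In each spleen, measure the Tomato⁺ fraction of transitional T2 cells (b) and of mature non-germinal-center cells (f). If labeling is stable and labeled cells survive equally well, b/f approximates the share of mature labeling due to development. A value near one means that Tomato hardly selects for memory. A Cre-negative mouse cannot show you this.
2. Gate live singlets, then dump⁻CD19⁺B220⁺CD138⁻ cells. Put CD3 in the dump, since some T cells are also red.
3. Narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then Tomato⁺hCD2⁻ cells. This is only your parent gate.
4. Within it, demand separate evidence of memory. This step matters most. Collect IgM⁻IgD⁻ cells, preferably confirmed with IgG or IgA staining.
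5. If you also want unswitched memory, exclude marginal zone cells and collect IgM⁺ cells bearing CD73, CD80 or PD-L2 in another tube. State that you lose memory cells lacking these markers.
6. Reach 50,000 cells by pooling spleens, even if that takes more mice. You could also immunize, wait at least four weeks and add an antigen probe.
7. Before making libraries, compare JH4 intron mutations in your sorted cells, unlabeled naive cells and germinal center cells. Score the fraction of sequences mutated, because a few can inflate the mean. This shows enrichment but does not establish purity.

Laboratories have had mixed results with this background, and less sensitive reporters or tamoxifen-pulsed Cre may give much less of it. Repeat the pilot whenever the driver, reporter or age changes.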